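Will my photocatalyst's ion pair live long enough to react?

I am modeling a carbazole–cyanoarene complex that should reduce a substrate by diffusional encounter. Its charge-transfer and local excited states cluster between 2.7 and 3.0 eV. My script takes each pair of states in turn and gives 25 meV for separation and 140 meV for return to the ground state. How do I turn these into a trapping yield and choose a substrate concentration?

First recompute that 140 meV with multistate fragment charge difference, because your yield depends on it through the squared coupling. In a cluster like yours, mixing pollutes the pairwise transition charge, and the big drop to the ground state amplifies it. The return coupling can be overstated 30- to 100-fold even when the ion pair looks fairly pure. Your 25 meV is likelier to be within threefold, on either side.

Build one donor-minus-acceptor charge matrix covering the ground state and the entire cluster. Diagonalize it, group eigenvalues near 0 and ±2, transform the Hamiltonian, and rediagonalize within the groups. Take the couplings between groups.

Then calculate Marcus–Levich–Jortner rates using relaxed, state-specifically solvated energies, and put them in a kinetic model with internal conversion. For a single ion-pair state, the trapped fraction is k_q[S]/(k_q[S] + k_rec), where k_q is the trapping constant and [S] the substrate concentration. A thousandfold error in the recombination rate k_rec would demand a thousand times too much substrate.

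Published experience is mixed, so confirm stability with more states and check against a measured lifetime.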